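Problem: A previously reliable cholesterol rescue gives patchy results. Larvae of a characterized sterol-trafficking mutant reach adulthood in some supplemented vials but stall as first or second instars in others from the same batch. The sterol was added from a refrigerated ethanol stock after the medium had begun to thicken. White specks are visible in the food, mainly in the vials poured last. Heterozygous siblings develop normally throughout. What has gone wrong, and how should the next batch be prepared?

The cholesterol has most likely come out of solution and been unevenly distributed. It can crystallize in cold ethanol, and it precipitates on contact with watery food, so adding it to thickening medium leaves clumps that small larvae cannot readily eat. Heterozygotes manage on the sterol already in the food, so only the mutants reveal the poor dosing.

To confirm this, hold the stock up to the light, examine a speck under the microscope, and compare arrest with pouring order. Cholesterol forms plates or needles that shine between crossed polarizers, whereas yeast or mold shows cells or filaments and spreads with time.

For the next batch:

1. Make a fresh stock at about 10 mg/mL in absolute ethanol. Warm it, capped, to 37 to 50°C until completely clear, and keep it warm until use.
2. Hold the medium at about 60°C, while it is still fully fluid.
3. Add the stock slowly with vigorous stirring, using your previously successful dose. For example, 0.1 mg/mL requires 10 mL of stock per liter. Give the control food the same amount of ethanol.
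4. Mix for another minute or two, then pour promptly, stirring throughout. Use smaller batches if the food thickens before you finish.
5. Number the vials in pouring order and let them dry under gauze so that ethanol can evaporate. Remake the batch if you see specks.
6. Put equal numbers of newly hatched mutants into early, middle and late vials, with vehicle controls alongside. Similar rescue across the pour shows that the problem is fixed.

If rescue remains patchy, mix the warm stock into yeast paste or individual portions of instant food. If it is uniformly poor, try a new bottle of cholesterol, since old material oxidizes. Exclude the whole faulty batch from your comparisons, because even the successful vials received an unknown dose.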